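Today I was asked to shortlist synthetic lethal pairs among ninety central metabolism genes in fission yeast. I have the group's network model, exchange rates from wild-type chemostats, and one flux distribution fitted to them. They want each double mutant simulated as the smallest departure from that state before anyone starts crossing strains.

A quick MOMA run could label pairs lethal because of how somebody typed the equations. Dividing a reaction's coefficients by ten makes its flux ten times larger, so changing it costs ten times more, or a hundred if squared. The solver then detours, and growth can move either way. Double deletions compound this.

I need a distance in metabolite turnover, where the factor cancels, which means MiMBl. I'll split reversible reactions in the model and reference w, then compute tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ for every internal metabolite, keeping cofactors. For each single and double mutant, I'll close the lost reactions and minimize Σₘ|tₘ(v) − tₘ(w)| with Sv = 0 and the usual bounds. Holding that minimum, I'll settle ties by relative flux change, skipping zero-reference reactions, and read off biomass.

Exchange rates hardly pin down w, so I should try alternative fits. I'll also check for opposing fluxes padding the turnover. Validation of this method is limited, and most real interactions will be missed, so I'll run flux balance analysis alongside and let the crosses decide.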